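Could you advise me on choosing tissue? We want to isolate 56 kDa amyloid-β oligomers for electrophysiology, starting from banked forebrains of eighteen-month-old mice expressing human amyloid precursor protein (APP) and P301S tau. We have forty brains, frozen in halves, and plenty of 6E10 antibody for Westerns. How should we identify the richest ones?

Your selection would depend on one signal at one size, in tissue overproducing two foreign proteins. Whenever different molecules coincide on the measured scale, their sum is booked to the one being sought. In water testing, isomers of a minor algal toxin share its mass and retention time, inflating the result while routine identity checks pass.

Your hidden contributor could be tau. You might pick the most tau-laden brains and then attribute their effects to amyloid-β.

Lysate from P301S tau mice without human APP can give a 6E10 band at about 55 kDa. Cross-reaction with tau is suspected but unconfirmed. Before ranking anything, blot that tau-only lysate beside yours, matching age, region and extraction, and include wild-type and an APP-only line. Check on a duplicate that the control contains at least as much human tau. If it shows the band, test whether tau immunodepletion removes yours, compared with mock depletion, and whether amyloid-β end-specific antibodies recover it. Don't select brains on that band until you know what it is.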